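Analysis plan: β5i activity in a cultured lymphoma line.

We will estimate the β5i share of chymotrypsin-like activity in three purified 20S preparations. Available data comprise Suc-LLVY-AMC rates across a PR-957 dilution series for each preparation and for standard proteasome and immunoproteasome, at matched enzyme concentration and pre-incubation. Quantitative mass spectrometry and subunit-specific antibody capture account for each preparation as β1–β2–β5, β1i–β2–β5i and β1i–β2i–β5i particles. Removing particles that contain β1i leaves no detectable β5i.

The working dose will be calibrated on immunoproteasome. Such calibration underestimates β5i when β1–β2–β5i particles are present, because they require more PR-957 and their residual activity is counted as β5. Here all detectable β5i is in particles containing β1i, so that subtype is absent. The β1i–β2–β5i particles respond much like immunoproteasome, and no additional reference or higher dose is needed.

We will fit initial rates to the linear part of each trace, subtract substrate-only blanks, and calculate inhibition as I = 1 − treated rate/vehicle rate. From the reference curves, we will select the lowest concentration that fully blocks immunoproteasome while sparing standard proteasome.

At that concentration, assuming activities add, the β5i share will be f = (I_sample − I_standard)/(I_immunoproteasome − I_standard). This reduces to I_sample when the references separate completely. The remaining activity will be assigned to constitutive β5.

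Technical replicates will be averaged within each preparation, and we will report the three estimates with their mean. Results will be described as shares of Suc-LLVY-AMC cleavage, without conversion to particle abundance.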